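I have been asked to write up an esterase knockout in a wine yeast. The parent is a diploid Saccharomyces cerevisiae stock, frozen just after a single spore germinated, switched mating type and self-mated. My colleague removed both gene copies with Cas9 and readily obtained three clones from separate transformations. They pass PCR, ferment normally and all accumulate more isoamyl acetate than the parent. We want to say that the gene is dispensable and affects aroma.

My first question is whether these clones could share something besides the deletion. In a diploid with differing homologs, they could. Editing can erase heterozygosity over much of a chromosome, and if only those cells tolerate the deletion, every independent null will carry the change. In such a strain, I would need genome-wide comparisons with the parent and control edits before making either claim.

This parent, though, came from one spore whose descendants mated with each other. Both chromosome sets are copies of one haploid genome, and the stock was frozen before it had much time to diverge. Copying one homolog over the other would expose no hidden variants. There is essentially nothing to put on an allele-fraction plot, so I will follow the ordinary route.

1. I will record the transformations attempted and the clones recovered, so readers can see how readily the nulls arose.
2. I will review the gels for the deletion junction and for absence of an internal gene product, with the parent as the positive control.
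3. I will compare growth and fermentation for each clone against the parent, using replicate cultures in the same juice at the same temperature.
4. I will compare ester levels at the same stage of fermentation and show each clone separately.
5. I will restore the gene under its own promoter and check whether the ester returns toward the parental level, as I would for any functional claim.

Suppressors and aneuploidy can still occur in a homozygous strain. Scarce transformants, uneven colony sizes or disagreement among clones would send me looking for them, but nothing I have been given points that way.

I will write that the gene is dispensable under our fermentation conditions and that the deletion clones accumulate more isoamyl acetate, adding the rescue result once we have it.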